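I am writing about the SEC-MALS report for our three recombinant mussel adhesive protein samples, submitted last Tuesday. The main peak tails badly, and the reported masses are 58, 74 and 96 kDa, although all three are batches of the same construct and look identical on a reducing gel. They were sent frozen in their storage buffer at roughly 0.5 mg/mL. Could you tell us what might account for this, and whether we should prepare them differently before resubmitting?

The likeliest explanation is that the protein is sticking to the column, as mussel adhesive proteins often do. This causes tailing and weakens an already small signal at 0.5 mg/mL, making the calculated masses sensitive to baseline and peak selection. Please do not treat these values as real batch differences yet.

Variable aggregation during freezing or storage could also contribute, since a little aggregate inflates the mass considerably. A reducing gel would hide noncovalent and disulfide-linked species, so run a nonreducing lane if the construct contains cysteine. DOPA crosslinks are less likely, as they should show on your existing gel.

For resubmission, we suggest about 200 µL of each at 1 to 2 mg/mL, if soluble, freshly dialysed into 50 mM sodium acetate, 150 mM NaCl, pH 4. Test a small aliquot first, since salt can make these proteins phase separate. Spin for 10 minutes at 16,000 g, measure the concentration afterwards, and send them chilled, unfrozen, with some dialysis buffer and the expected mass and extinction coefficient.

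We would start with one batch at two loadings in that buffer, checking recovery. Poor recovery would indicate adsorption, whereas good recovery with mass increasing with load would suggest self-association. If tailing persists, the next options are a column designed for cationic polymers or analytical ultracentrifugation, which avoids a column altogether.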